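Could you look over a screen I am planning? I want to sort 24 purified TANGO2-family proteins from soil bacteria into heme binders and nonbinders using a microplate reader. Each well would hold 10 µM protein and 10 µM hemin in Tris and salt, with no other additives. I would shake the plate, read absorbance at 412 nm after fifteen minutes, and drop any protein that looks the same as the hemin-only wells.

Don't drop anything at fifteen minutes. One family member, Shewanella oneidensis HtpA, shows its peak only after four-plus hours without reductant, and gives an earlier, larger one with 5 mM dithiothreitol (DTT). That isn't established for your proteins, but any that resemble it would be wrongly discarded.

Plate each protein with and without 5 mM fresh DTT, alongside hemin-only and protein-only wells for both conditions. Keep plates sealed and dark at 20 °C. Read spectra initially, at 30 minutes and hourly through six hours. Buffer-correct, subtract both same-age controls, and choose candidates from the complete curves.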